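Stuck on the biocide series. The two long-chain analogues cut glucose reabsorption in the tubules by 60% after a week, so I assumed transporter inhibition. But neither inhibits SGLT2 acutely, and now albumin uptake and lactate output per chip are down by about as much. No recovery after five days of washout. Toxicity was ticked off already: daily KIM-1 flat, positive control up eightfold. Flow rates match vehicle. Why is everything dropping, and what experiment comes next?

My best bet is that the long-chain analogues have killed or detached about 60% of your cells. Three different readouts falling together per chip, with no recovery, is what you'd expect from fewer cells working normally. Flat KIM-1 doesn't clear toxicity, because cells have to make and actively shed it, and they can die without doing so. Long-chain biocides such as benzalkonium can kill this way, though why is uncertain. Your positive control only shows that the chips report its own kind of injury.

Count the cells next. Stain treated and vehicle chips with Hoechst, calcein-AM and ethidium homodimer, using the washout chips if you still have them, and image the whole channel. Compare live cells per chip, since dead ones wash away and percentage viability can look excellent. Then divide each readout by that count.

If counts are down about 60% and function per cell is normal, cytotoxicity explains it. Run a half-log dilution series with counts on days 1, 3 and 7, and measure outflow LDH at 2, 6 and 24 hours, then daily, to catch an early burst. Do this in chips, as short plate assays can underestimate toxicity. Check exposure by LC-MS/MS of inlet medium, outflow and cell lysates, because lipophilic cations bind plastic and accumulate in cells. Include an inulin leak test, since gaps also reduce net glucose reabsorption. Only pursue transport effects at concentrations that leave the monolayer intact.

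If the cells are all there, the next candidate is lasting metabolic suppression, perhaps from compound retained in membranes or the chip material. Measure ATP per cell and residual compound after washout. A purely mitochondrial block is less likely, because it usually raises lactate. If ATP is normal too, look for dedifferentiation by staining for megalin and SGLT2.

Before trusting either release assay, spike known amounts of KIM-1 and LDH into medium containing each analogue, because surfactant-like compounds can interfere with both. You can also test saved outflow for LDH today, though freezing costs activity, so only a positive result is informative.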